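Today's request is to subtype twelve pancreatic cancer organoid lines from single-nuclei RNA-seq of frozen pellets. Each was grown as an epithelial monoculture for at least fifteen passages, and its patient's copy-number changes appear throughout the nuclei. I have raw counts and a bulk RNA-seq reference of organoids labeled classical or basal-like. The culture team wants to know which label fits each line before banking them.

Is there any reason not to sum every nucleus in a line? With a surgical specimen there would be. Fibroblasts, immune cells and neighboring pancreas can be recovered out of proportion to their contribution to bulk RNA, and can shift a summed profile toward the wrong references. That is when I would restrict the sum to neoplastic nuclei.

These are long-passaged monocultures, though, and the copy-number changes run through the whole population, which also rules out overgrowth by normal duct cells. Selecting neoplastic nuclei would hand me back the same data.

I'll sum raw counts from all nuclei that pass quality control, normalize to the reference's log-scale distribution, and correct for platform, since nuclear RNA still differs from whole-cell RNA. Then I'll assign labels using the reference's variable genes.

Transferring bulk labels to nuclei has worked unevenly between labs, so I'll check classical and basal-like markers, centroid correlations, and bulk data for any line that has them. Lines that sit between the classes will be reported as uncertain.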